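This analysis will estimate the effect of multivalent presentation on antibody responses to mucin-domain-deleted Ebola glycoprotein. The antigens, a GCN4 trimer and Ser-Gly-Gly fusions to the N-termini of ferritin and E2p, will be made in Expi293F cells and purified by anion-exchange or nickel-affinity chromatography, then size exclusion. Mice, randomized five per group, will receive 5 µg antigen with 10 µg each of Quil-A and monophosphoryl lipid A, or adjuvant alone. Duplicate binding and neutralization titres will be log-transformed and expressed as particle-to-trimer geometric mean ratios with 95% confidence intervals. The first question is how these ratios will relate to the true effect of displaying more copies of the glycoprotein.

The ratios should be reasonable, though imprecise, estimates of the benefit of displaying the glycoprotein on each particle. A ratio with an interval wholly above one will be read as an improved response over the single trimer.

The main difference to weigh is dose, because 5 µg of particle includes scaffold protein. Each glycoprotein chain contributes roughly 55 kDa of polypeptide, against roughly 18 kDa for ferritin, 27 kDa for E2p and 4 kDa for GCN4. Particle groups will therefore receive roughly 20 to 30% less glycoprotein than the trimer group. With a strong adjuvant, titres usually change less than proportionally with dose in this range, so the shortfall should lower the ratios only slightly. It could neither create an apparent advantage nor conceal a severalfold one.

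The groups otherwise share the glycoprotein, expression host, final size-exclusion step and adjuvant. Ferritin carries eight trimers and E2p carries twenty, and each ratio will represent that presentation as a whole, including the accompanying particle size and scaffold.

Sampling variation will matter much more than the dose difference. Duplicates will be averaged on the log scale, leaving five independent values per group. If the standard deviation between mice is about twofold, the intervals will extend roughly two- to threefold either side of the estimate. Large gains should be evident, while an interval spanning one will leave a modest benefit unresolved.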